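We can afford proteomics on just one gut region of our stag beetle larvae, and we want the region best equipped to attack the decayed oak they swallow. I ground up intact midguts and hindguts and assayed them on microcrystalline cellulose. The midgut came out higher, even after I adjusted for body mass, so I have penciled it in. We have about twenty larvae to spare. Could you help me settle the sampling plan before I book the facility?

Ranking intact segments counts wall enzymes that probably never touch the oak, so it could send your budget to the wrong region. Tissue can hold most midgut activity, while hindgut activity is largely luminal. Evidence across species is thin, so check your spare larvae first.

Open each region and the midgut's peritrophic membrane in cold buffer, and rinse without scraping. Assay walls and contents separately, including a detergent extract of the wood particles. Sum each region's luminal activity, divide by body mass, and book proteomics for whichever leads on that measure.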